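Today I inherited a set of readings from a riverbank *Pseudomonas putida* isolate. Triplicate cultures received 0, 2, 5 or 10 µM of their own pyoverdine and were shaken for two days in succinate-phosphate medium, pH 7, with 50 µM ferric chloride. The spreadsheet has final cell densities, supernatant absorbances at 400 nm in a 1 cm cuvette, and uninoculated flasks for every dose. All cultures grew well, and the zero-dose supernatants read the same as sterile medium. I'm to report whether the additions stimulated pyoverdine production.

The untreated cultures grew and made no detectable pyoverdine, and that settles how I can read these data. Ferric chloride in neutral phosphate causes trouble when it leaves the control iron-limited, as it can at around 2 µM. Such a control produces heavily, and added pyoverdine looks inhibitory because it delivers iron. In that case I'd repeat the work with fresh ferrous sulfate, added after the pyoverdine. Here there is far more iron and the baseline is already repressed, so changing salts would gain me nothing. The ordinary comparison is right.

First, I'll subtract the sterile zero-dose blank from every reading and divide by 0.019 to get total pyoverdine in µM.

Second, I'll subtract the dose each flask received to get net synthesis. The uninoculated flasks should come out near zero by this calculation. If they don't, I'll use their measured absorbances to correct for the added pigment, since bound iron changes its spectrum.

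Third, I'll compare final cell densities, so that I don't mistake more cells for more production per cell. If they differ appreciably, I'll also give net synthesis divided by density.

Fourth, I'll plot all three replicates at each dose and calculate each mean difference from the untreated cultures, with its confidence interval. Net synthesis clearly above the control means stimulation. Values near zero mean that none was detected under these conditions. I can't assess inhibition, because the control has no output to lose.

Finally, I'll check the iron balance. Binding is one-to-one, so even the top dose can hold only a fifth of the iron supplied. That makes simple sequestration an unlikely explanation for a rise, although total iron doesn't tell me how much is dissolved.

I'll write up the result for this isolate and medium from the existing data, without claiming that endpoints identify a receptor mechanism.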